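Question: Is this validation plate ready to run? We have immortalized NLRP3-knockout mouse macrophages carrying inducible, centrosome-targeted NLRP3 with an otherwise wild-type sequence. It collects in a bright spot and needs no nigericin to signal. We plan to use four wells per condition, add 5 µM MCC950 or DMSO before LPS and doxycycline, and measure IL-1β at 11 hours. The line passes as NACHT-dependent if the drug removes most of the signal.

Best answer: Look at where your pass criterion comes from. It borrows a drug's potency against a normally activated protein and applies it to one switched on by forced crowding. When an inhibitor works by keeping its target shut, anything that strains the shut form may weaken it, without changing a single residue in the binding site.

For you, the crowding comes from the centrosomal anchor, and it probably loosens the closed NACHT conformation on which MCC950 relies. Expect IL-1β near 100% of vehicle. Your rule would then reject a line that may be signalling through NACHT perfectly well.

Scaffold-clustered, trigger-free NLRP3 can resist MCC950 despite a wild-type sequence and early dosing, yet remain sensitive to other NLRP3 inhibitors. So extend the plate before running it. Titrate MCC950 over 0.1–10 µM beside oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM, all added 30 minutes before LPS and inducer. Confirm that your MCC950 works on nigericin-stimulated wild-type NLRP3 and on R258W, a sensitive mutant that shares your trigger-free schedule. Include a trimerized pyrin domain, which lacks NACHT, and disregard doses that inhibit it. Pass the line if the other inhibitors suppress it and a Walker A mutation, which disables ATP binding, silences the fusion.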